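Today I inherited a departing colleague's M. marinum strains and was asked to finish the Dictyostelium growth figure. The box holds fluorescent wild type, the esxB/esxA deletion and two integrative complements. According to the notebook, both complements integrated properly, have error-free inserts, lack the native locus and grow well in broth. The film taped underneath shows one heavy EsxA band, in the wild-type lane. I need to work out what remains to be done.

My first impulse is to remake the complements, but what does that film actually establish? It shows that the antibody sees wild-type quantities in broth cultures. These clones could make far less and still have enough, since growth in amoebae apparently takes very little. Their genotypes are sound, so both stay, and I will pencil in curves near wild type. Drawing them beside the mutant could miss almost the whole effect.

Nobody knows the minimum amount required, and the precedent is slim, so I still need the infections. I will run all four strains at least three independent times, check that they start with similar loads, and track fluorescence for three days at 25°C. I am fixing day three as the endpoint now. With each signal divided by its starting value, my score is (complement − mutant)/(wild type − mutant). If it keeps coming out near one, I have my control. If not, I will check PDIM lipid by thin-layer chromatography.

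Both clones go in the figure regardless, with the blot described separately.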